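When you make hydrogel particles by photopolymerizing microfluidic droplets, you might carry over the initiator loading from films and expect flow rates to govern uniformity. With water-dispersible TPO photoinitiator, however, just 0.1 wt% powder ruins particle uniformity: expect a size coefficient of variation (CV) above 50%. A hundredth of that loading, 0.001 wt%, cures 25 wt% monomer droplets to over 90% conversion in about 20 minutes of in-line UV.

The likely reason for the poor uniformity is that the powder's surfactant lowers interfacial tension and pushes dripping toward jetting, though the nanoparticles themselves or stray-light curing near the nozzle could also be responsible. Using less powder helps in each case.

This holds for water-in-oil droplets of 25 wt% N-acryloyl glycine at pH 3 in a coaxial glass device, using powder that is 5% TPO and 95% Brij 58. Whether it carries over to other monomers, oils, lamps or devices isn't established.

1. Use 0.001 wt% powder instead of 0.1 wt%. Expect a CV of about 5% with the aqueous phase at 60 µL/h and the oil at 2400–3600 µL/h. Flow still needs tuning, because oil at 4800 µL/h raises the CV to about 15%.
2. Use 25 wt% monomer instead of 10 wt%. At 25 wt%, droplets gel without debris in about 15–30 minutes of UV. At 10 wt%, you see debris and a turbid suspension after 15–20 minutes, even with 0.01 wt% powder. This indicates incomplete gelation, though the evidence is only visual.
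3. Start with about 20 minutes of UV and inspect the particles themselves. Do not set exposure from the film gel time, because at 10 wt% monomer even ten times that can leave droplets undercured.
4. If you see debris, lengthen the residence time. At 10 wt% monomer, slowing the oil to give about 30 minutes leaves visibly less debris, but it also gives partly fused, irregular particles. Whether longer tubing at the same flow avoids this isn't established.

Adding initiator is still a sound way to speed up films at 10 wt% monomer, where raising the powder to 0.1 wt% roughly halves the gel time. Monomer concentration matters far more, however. Films gel within seconds at 25 wt% and take several minutes at 5 wt%, and at 25 wt% extra initiator makes little difference.

If your formulation allows concentrated monomer, choose 25 wt% with 0.001 wt% powder, and extend the UV exposure before you add more initiator.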